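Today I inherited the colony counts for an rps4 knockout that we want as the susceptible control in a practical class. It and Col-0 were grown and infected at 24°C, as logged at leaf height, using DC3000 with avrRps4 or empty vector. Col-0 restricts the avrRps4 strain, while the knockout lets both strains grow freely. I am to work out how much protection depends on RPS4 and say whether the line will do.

The leaves were at 24°C throughout. I would worry at 22°C, where Columbia's backup resistance, partly from SNC1, can conceal the loss of RPS4 and a null result needs a warmer retest. Laboratories differ on that window, but checking our own controls settles it here: Col-0 is protected and the knockout is not. I will analyze the counts as usual. For each genotype, I will subtract the mean log10 avrRps4 count from the mean log10 empty-vector count, then take Col-0's value minus the knockout's. The line will do under these conditions.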